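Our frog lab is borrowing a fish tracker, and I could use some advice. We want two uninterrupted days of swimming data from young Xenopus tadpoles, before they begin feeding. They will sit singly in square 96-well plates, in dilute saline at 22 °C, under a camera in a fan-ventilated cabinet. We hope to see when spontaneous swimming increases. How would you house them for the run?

Moving air over tiny volumes for days is what catches my eye. Only the water leaves, so any solution kept like this grows stronger, in proportion to 1/(1 − f) when a fraction f is lost. Putting the water back daily limits the rise but adds a sharp fall.

Your tadpoles' saline would thus change while they develop. If that dampens swimming, you would date the increase too late, while a refill could provoke a burst that you date as its onset. Neither is established for tadpoles.

With zebrafish from day 4 to day 7, the answer is to seal the plate. They manage despite the seeming lack of air, and their behaviour is reportedly stronger than with refilling, perhaps owing to steadier salinity. Tadpoles differ in size and oxygen demand, so you must test whether they can do the same.

Fill a few wells to the rim, about 650 µL, dry the rims, and press on optical adhesive film. Set thresholds through it, and exclude wells that leak or trap bubbles, which can mislead the tracker. Watch these animals beside refilled siblings for the full two days, stopping at any distress. Seal the real experiment only if development and swimming hold up. Otherwise, keep the wells open and refill all groups alike.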